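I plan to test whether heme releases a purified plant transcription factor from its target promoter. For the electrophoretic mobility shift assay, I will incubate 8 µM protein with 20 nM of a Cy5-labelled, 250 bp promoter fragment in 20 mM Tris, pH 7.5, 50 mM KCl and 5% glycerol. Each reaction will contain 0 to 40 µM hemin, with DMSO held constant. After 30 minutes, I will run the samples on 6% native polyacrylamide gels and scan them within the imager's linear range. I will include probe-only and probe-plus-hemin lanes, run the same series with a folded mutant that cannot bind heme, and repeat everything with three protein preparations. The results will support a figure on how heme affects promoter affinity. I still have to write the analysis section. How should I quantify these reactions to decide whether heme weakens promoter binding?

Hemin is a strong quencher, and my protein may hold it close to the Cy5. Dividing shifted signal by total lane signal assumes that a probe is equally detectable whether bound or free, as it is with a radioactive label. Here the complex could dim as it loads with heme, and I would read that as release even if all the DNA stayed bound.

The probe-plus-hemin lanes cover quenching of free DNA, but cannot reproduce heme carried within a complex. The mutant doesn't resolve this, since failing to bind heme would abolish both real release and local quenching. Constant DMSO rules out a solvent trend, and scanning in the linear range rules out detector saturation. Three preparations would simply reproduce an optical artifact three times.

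Requiring free probe to reappear would guard against quenching, but could it reappear without release from the promoter site? I have a 400-fold excess of protein, low salt and no competitor, so some DNA may be caught in nonspecific precipitates. Heme could free that DNA simply by preventing precipitation. The mutant would again be unresponsive, and I would have a convincing dose response that said little about affinity.

I will therefore keep separate accounts of the free band, the discrete complex, any smear and the wells, each relative to the total in the protein-free lane at the same hemin concentration. Whatever is unaccounted for gets its own category, since it could be either lost or quenched. Release is plausible if probe moves from the discrete complex to the free band in matching amounts. A gain drawn from the wells or the missing fraction points toward solubilization instead.

If the wells hold signal or the totals do not balance, I will base the figure on protein titrations in solution cleared by centrifugation, claiming weaker binding only if hemin clearly raises the dissociation constant.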